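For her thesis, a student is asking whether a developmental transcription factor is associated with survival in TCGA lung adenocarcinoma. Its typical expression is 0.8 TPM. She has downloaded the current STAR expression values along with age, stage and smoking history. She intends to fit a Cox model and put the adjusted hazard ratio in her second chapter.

**1. What could her single hazard ratio conceal?**

It could depend heavily on how reads were quantified. For a gene this faint, standard pipelines can correlate as weakly as roughly 0.4, and one may suggest an association that the other does not. Changing the logarithm cannot help, since it preserves ranks. How many genes behave this way is unknown, so she must check hers.

**2. How should she check?**

She should declare her primary source before viewing outcomes, add Xena's already logged legacy RSEM values, and retain primary tumors found in both. Next she calculates Spearman and Pearson correlations and the fraction staying on the same side of the median. Finally, she scales each source as (x − mean)/SD within those patients and fits two continuous-expression Cox models with identical patients and covariates.

**3. Suppose only her secondary source gives significance. What goes in the chapter?**

Both per-SD hazard ratios go in, with intervals, agreement statistics and pipeline releases. She keeps her primary estimate and calls the finding processing-sensitive. One significant result shows neither that the estimates differ statistically nor which pipeline is more accurate.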